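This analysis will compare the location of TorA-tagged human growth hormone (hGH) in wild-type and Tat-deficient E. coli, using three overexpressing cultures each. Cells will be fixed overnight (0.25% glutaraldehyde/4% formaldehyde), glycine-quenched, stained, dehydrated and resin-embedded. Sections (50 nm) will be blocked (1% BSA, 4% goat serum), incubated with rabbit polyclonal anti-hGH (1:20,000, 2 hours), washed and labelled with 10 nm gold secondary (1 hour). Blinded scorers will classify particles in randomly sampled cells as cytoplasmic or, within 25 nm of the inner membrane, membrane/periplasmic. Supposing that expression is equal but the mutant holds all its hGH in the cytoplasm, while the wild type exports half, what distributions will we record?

Each culture will give one value, the fraction of particles scored as membrane/periplasmic. Even purely cytoplasmic hGH will contribute to this class, because in a cell profile roughly 0.8 to 1 µm across, the outermost 25 nm of cytoplasm holds about a tenth of the area. Label on inclusion bodies lying away from the membrane would lower that share.

Antibody or gold binding to native envelope components could also add peripheral particles. To imitate export, however, it would have to be much stronger in the wild type and rival the signal from an overexpressed antigen. That is unlikely with blocked sections and a 1:20,000 primary, and both strains present largely the same envelope antigens. Any such background should raise both values modestly and leave the difference clear.

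Assuming similar labelling efficiency in both compartments, we expect the mutant to show roughly 90% cytoplasmic and 10% peripheral particles. The wild type should show roughly 45% cytoplasmic and 55% membrane/periplasmic particles, and we will read that shift as Tat-dependent export.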